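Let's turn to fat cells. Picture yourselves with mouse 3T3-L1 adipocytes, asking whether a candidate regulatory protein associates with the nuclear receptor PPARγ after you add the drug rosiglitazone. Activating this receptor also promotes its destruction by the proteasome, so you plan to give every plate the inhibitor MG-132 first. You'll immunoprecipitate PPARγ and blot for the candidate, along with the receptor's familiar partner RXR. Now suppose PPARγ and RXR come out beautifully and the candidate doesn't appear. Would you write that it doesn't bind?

Hold off on that sentence. Those two bands tell you that you recovered PPARγ and RXR. To go further, you have to assume the inhibitor treats all partners alike, and there is a system where it doesn't. In SV-589 human fibroblasts given sterols, MG-132 preserves the enzyme HMG CoA reductase and increases the Insig-1 that precipitates with it. It also decreases the recovery of UBIAD1, a real partner. The controls get better as that interaction gets harder to see.

Whether this carries over to adipocytes is an open question. If it does, you could discard a good candidate, so here is what you do.

First, set up equal numbers of cells, and pretreat one set with MG-132 and the other with solvent. That second set is the most important thing you'll add.

Second, give both sets rosiglitazone. An unstimulated plate can't stand in for the inhibitor-free sample, because binding might need the stimulus.

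Third, harvest them together, late enough for binding and early enough that unprotected receptor remains.

Fourth, immunoprecipitate PPARγ from each, with a nonspecific IgG alongside to show background.

Fifth, blot for receptor and candidate in both the starting lysate and the precipitate.

Sixth, compare the raw candidate signal above background. You'll be tempted to divide by the receptor band. But imagine the same amount of candidate with twice the receptor. Your ratio halves, and you haven't lost any candidate at all.

Then repeat the experiment and make your call. If too little receptor survives without inhibitor to judge, the first thing to try is more cells. If receptor recovery is good and the candidate is missing either way, write that it was undetected under both conditions. If its recovery is steady or better with MG-132, keep using the drug for that partner. And if recovery is consistently worse, take the drug out and rerun the candidates you had rejected.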